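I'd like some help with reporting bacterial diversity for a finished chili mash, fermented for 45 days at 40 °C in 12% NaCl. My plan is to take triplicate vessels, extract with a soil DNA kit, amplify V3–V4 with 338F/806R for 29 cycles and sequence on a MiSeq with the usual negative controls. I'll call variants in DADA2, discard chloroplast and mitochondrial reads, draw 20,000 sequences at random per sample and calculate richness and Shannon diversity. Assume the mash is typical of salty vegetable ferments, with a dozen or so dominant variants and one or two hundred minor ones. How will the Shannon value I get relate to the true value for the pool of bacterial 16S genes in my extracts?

The sequencer counts amplified molecules, so the estimate depends on how faithfully their proportions reflect the starting templates. Because the target is the 16S gene pool in the extracts, lysis efficiency, gene copy number and DNA from dead cells are already part of the true value and add no error.

Pepper plastid and mitochondrial genes can also amplify with these primers and may take a large share of the reads. Removing them before subsampling preserves the bacterial proportions, so the main cost is depth. From 100,000 processed reads, organelles would have to exceed 80% to leave too few, and any shortfall would be obvious. If bacteria were essentially absent, the libraries would contain organelle reads and reagent contaminants resembling the blanks. A ferment with a dozen established dominants should far outweigh that background.

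Rare variants could be missed, but at 20,000 reads even one at 0.05% is expected ten times. The downward sampling bias in Shannon diversity is roughly the number of variants divided by twice the read count, or about 0.005 natural-log units for 200 variants. DADA2 will lose some very rare variants too, which matters much more for richness.

Unequal amplification over 29 cycles is probably the larger error. However, these primers cover the usual lactic acid bacteria, staphylococci and bacilli well. Even twofold distortions among a dozen dominants would shift Shannon by only roughly 0.1 to 0.2, and a much larger error would require several dominants to be nearly missed.

The measured Shannon value should therefore be close to the true one, probably within roughly 0.1 to 0.2 on a value of around 2.5 to 3, with a slight downward tendency from lost rare variants. The plan is sound, provided the logarithm base is stated and richness is reported as observed richness at 20,000 reads.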